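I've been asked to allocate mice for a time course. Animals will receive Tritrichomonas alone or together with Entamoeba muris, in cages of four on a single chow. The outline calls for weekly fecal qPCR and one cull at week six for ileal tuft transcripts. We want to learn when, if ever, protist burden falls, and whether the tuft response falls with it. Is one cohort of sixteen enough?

One cohort is attractive because I can sample it repeatedly from outside. But a series of such samples is a history of shedding, and a population can contract without its shedding showing it. Organisms sheltered in mucus are probably underrepresented every time, so sampling more often won't repair the record.

I could get six flat fecal readings while cecal Tritrichomonas declines. Faced with low tuft transcripts at the end, I would conclude that burden never changed and that the amoeba must have suppressed the host. Pellets would catch a near disappearance, but I need to see partial losses too.

By four weeks of simultaneous co-infection, cecal burden can be down with fecal copies unchanged, and the transcripts track the cecum. I don't know how early that begins, so I need separate terminal cohorts, and sixteen mice would be spread too thin. I'll request groups for weeks two, four and six, each with uninfected and singly infected controls. Every mouse will supply distal ileum, feces and about 150 mg of cecal contents for ribosomal DNA qPCR. I won't rely on erratic ileal qPCR or on succinate, which can stay elevated regardless. At each time, I'll plot transcripts against cecal copies before proposing any other mechanism.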